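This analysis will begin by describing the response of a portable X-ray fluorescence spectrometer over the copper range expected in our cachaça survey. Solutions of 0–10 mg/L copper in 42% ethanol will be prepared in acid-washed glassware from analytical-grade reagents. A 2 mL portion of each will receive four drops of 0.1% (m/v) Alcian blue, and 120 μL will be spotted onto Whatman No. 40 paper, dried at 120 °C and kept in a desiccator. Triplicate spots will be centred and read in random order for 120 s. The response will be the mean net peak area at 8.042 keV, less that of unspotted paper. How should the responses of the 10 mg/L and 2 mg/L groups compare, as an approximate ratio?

A dried spot on filter paper is a thin sample, so its net peak area should be proportional to the copper deposited. A ratio of five would follow if the standards were the only source of copper. Acid-washed glass and analytical-grade solvent should add little, the paper and instrument backgrounds are subtracted, and copper salts do not evaporate at 120 °C. Wicking may distribute copper unevenly, but should do so similarly in both groups.

Alcian blue, however, does more than mark the spot. It is a copper phthalocyanine dye containing about 5% copper by mass, and XRF detects that copper regardless of its chemical form. Four drops, at roughly 50 μL each, deliver 0.2 mg of dye, or about 10 μg of copper. The 2 mL portions themselves contain only 4 μg and 20 μg. Smaller drops or impure dye might halve the addition, but it would have to fall well below 1 μg to be negligible. Unspotted paper carries no dye, so subtracting it leaves this contribution in place.

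The expected ratio is therefore roughly (20 + 10)/(4 + 10), or about 2 rather than 5, approaching 3 with smaller drops or less pure dye. It could be lower if the cationic dye stays concentrated at the spot's centre. The calibration should still be linear, but with a large positive intercept. Subtracting the dyed 0 mg/L spots, or using a copper-free marker, should restore a ratio near 5.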